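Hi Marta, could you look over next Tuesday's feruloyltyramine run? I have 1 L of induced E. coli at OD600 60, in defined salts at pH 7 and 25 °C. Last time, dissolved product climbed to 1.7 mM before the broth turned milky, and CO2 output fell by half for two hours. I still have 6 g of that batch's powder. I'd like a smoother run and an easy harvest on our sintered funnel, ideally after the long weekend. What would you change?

Keep that powder out of the reactor, and move the harvest forward. Seeding would flatten the peak, but pure and crude seeds can both leave a broth that clogs the funnel. Respiration may recover more readily, but expect the same initial dip and no extra product. The evidence is slim, so if unseeded runs ever fail, test seeds against an unseeded control for filtration time and recovery.

On Tuesday, feed ferulic acid at about 5 mM/h with 10% excess tyramine. Let the product overshoot and precipitate, after which it should settle near 0.2 mM in solution. Your two-hour dip is normal. If CO2 stays down and substrate accumulates, slow the feed early in the run, or harvest if it is late.

Track solids by subtracting supernatant product from that in whole broth dissolved at pH 11. Vacuum-filter on harvest day through a 16–40 µm frit, since more than two days in the fridge impairs filtration. Wash once or twice with 30–50 mL of 2% HCl, dry, and check filtrate loss and purity by mass.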